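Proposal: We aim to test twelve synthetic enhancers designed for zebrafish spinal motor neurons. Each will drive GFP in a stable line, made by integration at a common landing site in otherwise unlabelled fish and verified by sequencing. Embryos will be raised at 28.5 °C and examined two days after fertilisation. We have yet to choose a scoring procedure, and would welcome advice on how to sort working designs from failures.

Review: Each design will be judged in a different line, in cells that nothing but the reporter makes visible. Under that arrangement, a positive result shows that cells are present, whereas a negative says nothing about them. If a line loses the population or changes its identity, even a functional enhancer can appear silent.

Fly lines carrying synthetic enhancers can lack the target cells' marker as well as GFP, possibly because the cells are lost. The evidence is thin, and for zebrafish this is only a suspicion. Still, scoring GFP alone could inflate the number of failures and conceal a motor neuron defect. The common site, correct sequences and fluorescent sister lines would not reveal it.

I recommend co-staining for GFP and an independent marker, such as Islet1/2, before any design is called inactive. Start with about ten stage-matched embryos per line, processed beside a positive line. Score the ventral spinal cord through its full depth, because dorsal sensory neurons also express Islet. Those neurons provide a useful staining control: if they too are blank, restain. Call a design active when GFP lies in marked motor neurons, and undetectable at this stage when normally marked motor neurons lack it. When the motor neuron marker and GFP are both absent, report the line as inconclusive.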